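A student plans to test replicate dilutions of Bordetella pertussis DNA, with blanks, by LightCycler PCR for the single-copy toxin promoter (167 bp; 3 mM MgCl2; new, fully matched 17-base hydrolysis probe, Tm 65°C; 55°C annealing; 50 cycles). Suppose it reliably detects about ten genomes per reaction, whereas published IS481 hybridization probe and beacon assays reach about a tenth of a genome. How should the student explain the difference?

Let's put both limits into the same units, target copies per reaction. Ten genomes give us ten toxin promoters. IS481 occurs roughly 50 to 250 times per genome, so a tenth of a genome gives us about 5 to 25 copies. Because extracted DNA is fragmented, those copies can be distributed among tubes in less than whole-genome amounts. Both assays are therefore detecting around ten molecules.

Could our new probe be reporting poorly and hiding weak positives? It is fully matched, its Tm is 10°C above the annealing temperature, and 50 cycles leave room for a dim signal to emerge. More decisively, random sampling means that even a perfect assay needs an average of three copies for 95% detection. At ten copies, we could gain only about threefold from any improvement, far short of the hundredfold gap. Differences in DNA standards between laboratories could similarly shift the comparison a little.

So the student should attribute the difference to target copy number. With clean blanks, the promoter assay is performing well and is about as sensitive per target molecule as the IS481 assays. IS481 gains its roughly hundredfold advantage per genome by being repeated, at some cost in specificity, since it also occurs in B. holmesii.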